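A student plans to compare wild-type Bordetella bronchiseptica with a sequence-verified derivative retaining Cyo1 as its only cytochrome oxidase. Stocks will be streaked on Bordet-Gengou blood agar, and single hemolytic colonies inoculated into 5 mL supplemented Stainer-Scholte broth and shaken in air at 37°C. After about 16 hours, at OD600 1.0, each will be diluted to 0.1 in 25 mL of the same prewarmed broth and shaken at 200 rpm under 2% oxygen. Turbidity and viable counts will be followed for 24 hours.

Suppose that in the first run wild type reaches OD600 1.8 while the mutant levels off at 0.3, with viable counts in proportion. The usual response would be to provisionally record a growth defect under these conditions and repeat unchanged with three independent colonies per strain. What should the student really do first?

A sixfold gap in turbidity is large, so let's see whether anything other than growth under low oxygen readily explains it. Viable counts follow turbidity, which argues against a change in cell shape or clumping. Both strains reach OD600 1.0 in about 16 hours in air, so we have no sign of a generally sick mutant or badly mismatched inocula. The same prewarmed broth avoids temperature and medium shocks. Bordetella can lose Bvg activity, but choosing hemolytic colonies and growing at 37°C makes a phase mismatch unlikely, and independent colonies will test for an odd clone.

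Oxygen supply deserves the most thought. With plenty of oxygen, an oxidase of modest affinity could keep up and hide a defect. With almost none, both strains would stall. Wild type reaches 1.8 while the mutant stops at 0.3, so we are in a range that supports growth and separates them. Faster shaking might narrow the gap, and dissolved oxygen probably falls below equilibrium with the 2% gas as cells respire. That would matter if we claimed an oxygen threshold for Cyo1, but we are claiming only a defect under these conditions.

Could the starting density mislead us? A much heavier inoculum would leave little room for growth, while a much lighter one might not reveal a plateau within 24 hours. Starting at 0.1 gives wild type about four doublings and the mutant about one and a half, which resolves them well. The mutant's early growth might partly reflect oxygen carried over at transfer, and it might adapt better to a gradual shift, but neither possibility undoes the difference after identical treatment.

Nothing here needs to come before replication. The student should provisionally record a growth defect under these conditions and repeat unchanged with three independent colonies per strain. We can be confident in that next step, though the size of the defect still rests on one run.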